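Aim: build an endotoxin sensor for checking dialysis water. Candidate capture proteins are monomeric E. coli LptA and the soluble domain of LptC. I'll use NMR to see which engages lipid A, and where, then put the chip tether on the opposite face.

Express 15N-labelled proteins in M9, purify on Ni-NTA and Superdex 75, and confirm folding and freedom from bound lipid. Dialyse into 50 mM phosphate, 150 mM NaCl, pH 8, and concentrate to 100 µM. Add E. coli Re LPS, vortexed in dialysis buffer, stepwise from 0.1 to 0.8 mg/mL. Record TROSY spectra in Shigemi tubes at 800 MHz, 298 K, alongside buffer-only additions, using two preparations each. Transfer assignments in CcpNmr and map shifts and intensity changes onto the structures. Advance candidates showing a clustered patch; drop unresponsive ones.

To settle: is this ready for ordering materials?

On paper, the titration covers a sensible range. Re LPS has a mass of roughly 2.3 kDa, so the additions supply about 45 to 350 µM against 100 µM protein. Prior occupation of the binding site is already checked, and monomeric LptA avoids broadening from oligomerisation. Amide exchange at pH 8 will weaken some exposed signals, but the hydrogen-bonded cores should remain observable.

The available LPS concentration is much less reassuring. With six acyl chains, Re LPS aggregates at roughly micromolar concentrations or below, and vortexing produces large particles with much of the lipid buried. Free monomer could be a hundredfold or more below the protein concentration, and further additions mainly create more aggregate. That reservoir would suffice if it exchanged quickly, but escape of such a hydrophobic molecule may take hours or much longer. A real binder could therefore look inactive and be dropped. Is there a form of LPS that keeps lipid A intact but disperses better? Smooth LPS is a candidate because of its long, water-loving O-antigen. It also aggregates, however, so reasoning cannot establish that enough becomes accessible. That part was found experimentally with E. coli transport proteins: smooth LPS gives small, mappable shifts at about 0.8 mg/mL, whereas rough LPS can show nothing even in detergent. The evidence is narrow and may not cover every serotype.

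The order should replace Re LPS with smooth LPS purified of protein, nucleic acid and capsular polysaccharide. Disperse it in the dialysis buffer without detergent, dosing by mass because chain lengths vary. Record an LPS-free spectrum, then add 0.1 mg/mL. Before each further addition, divide peak intensities by their starting values, since fading across the whole domain suggests binding to micelles and locates no site. If intensities hold, continue to 0.8 mg/mL, extending towards 2 mg/mL if shifts are weak.

Next, flag combined amide shifts above twice their standard deviation, a cutoff that may be only 0.02 ppm, and do not expect saturation. Map those residues and place the tether opposite a clustered patch. Neither protein should be dropped until it has been through this titration.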